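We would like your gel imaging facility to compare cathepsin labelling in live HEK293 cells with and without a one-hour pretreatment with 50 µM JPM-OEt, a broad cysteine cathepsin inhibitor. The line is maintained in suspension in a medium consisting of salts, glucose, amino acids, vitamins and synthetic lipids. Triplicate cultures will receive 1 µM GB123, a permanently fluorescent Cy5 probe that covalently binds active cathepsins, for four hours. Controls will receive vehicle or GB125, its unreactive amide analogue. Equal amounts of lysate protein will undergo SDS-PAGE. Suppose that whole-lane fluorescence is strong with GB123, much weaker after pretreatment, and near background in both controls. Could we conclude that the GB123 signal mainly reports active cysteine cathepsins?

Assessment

Because GB123 fluoresces whether or not it has reacted, probe retained in membranes or lysosomes could make intact cells bright without any enzyme activity. Here, though, we are reading a denaturing gel, which separates free probe from covalently labelled protein. GB125 carries the same dye and a similar scaffold, so its near-background lane argues against sticking or dye carryover, while the vehicle lane excludes autofluorescence.

The reactive group could also label other thiols, which GB125 would not reveal. Serum albumin would be an obvious candidate, being abundant and having a free cysteine, and it could contribute substantially to a whole-lane measurement. Our medium contains no serum or added protein, so that source is absent. Indiscriminate labelling of cellular proteins should largely persist after pretreatment, since 50 µM inhibitor could hardly exhaust the millimolar thiol pool in cells that keep replenishing it. A large drop therefore points to a limited set of sites that both compounds recognise.

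JPM-OEt is itself an electrophile and need not be perfectly selective. To mislead us, however, another protein would have to bind both its epoxide and the probe's chemically different acyloxymethyl ketone, and account for most of the fluorescence. Minor shared targets are possible, but cysteine cathepsins are much the likeliest dominant ones.

Pretreatment might instead lower the signal by harming cells or reducing probe delivery. Equal protein loading accounts for simple cell loss, and JPM-OEt is not a weak base that would be expected to neutralise lysosomes. The probe is also cell permeable and has four hours to enter, making a large delivery defect unlikely.

Yes, with that pattern across triplicates, we could conclude with good confidence that the GB123 signal mainly reports active cysteine cathepsins in these cultures. The claim concerns the family as a whole, which is just what this comparison supports.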